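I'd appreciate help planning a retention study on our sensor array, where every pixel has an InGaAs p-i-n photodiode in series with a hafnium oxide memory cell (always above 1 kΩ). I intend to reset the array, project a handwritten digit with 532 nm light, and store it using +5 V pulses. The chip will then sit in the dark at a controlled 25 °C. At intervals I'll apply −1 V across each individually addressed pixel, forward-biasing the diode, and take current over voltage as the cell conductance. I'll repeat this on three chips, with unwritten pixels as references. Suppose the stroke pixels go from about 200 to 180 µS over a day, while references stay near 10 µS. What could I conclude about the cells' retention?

The obvious reading is that the written cells lose about 10% of their conductance in a day while the reset cells stay put. The stroke-to-background contrast slips from about 20 to 18, leaving the digit easily readable.

What could undo this is the photodiode, since current over voltage describes the whole pixel. At 200 µS the pixel looks like 5 kΩ, against a diode series resistance that is typically tens of ohms. The junction's forward drop is larger, roughly 0.3 to 0.5 V of your 1 V, so the cell's absolute conductance is higher than the figure you calculate.

For that to distort retention, however, the drop would have to change appreciably between readings. It depends logarithmically on current, and going from 200 to 180 µA lowers it by only about 3 to 5 mV. That is less than 1% of the voltage left across the cell, so a measured 10% decline corresponds to roughly 10 to 11% in the cell. Darkness and constant temperature also remove the main causes of diode drift, and the steady references are consistent with a stable read path.

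The straightforward reading holds. Report the values as pixel conductances at −1 V, and conclude that the written cells retain about 90% of their conductance over 24 hours at 25 °C, remaining well separated from the reset state. Claims about months or years would need longer or accelerated measurements.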